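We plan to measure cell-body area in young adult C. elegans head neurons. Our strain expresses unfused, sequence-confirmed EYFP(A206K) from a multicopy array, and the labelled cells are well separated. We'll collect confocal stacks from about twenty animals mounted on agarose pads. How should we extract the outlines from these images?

Best answer: You are trusting a heavily expressed label to spread evenly. A label that associates with itself collects into bright spots, which can mislead an automatic threshold into shrinking the outline. mNeonGreen forms such foci in these neurons, probably aggregates, even weakly at single copy. Spots seen with it call for a tag-only control and another fluorophore.

That problem requires a fluorophore that clusters. Yours is monomeric EYFP, which stays diffuse in these cells even when overexpressed, and it has no partner to recruit it anywhere.

Ordinary thresholding is fine. Acquire unsaturated stacks, subtract background, project each cell and apply one threshold method throughout. Trim off the neurites, fill holes and measure the area.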